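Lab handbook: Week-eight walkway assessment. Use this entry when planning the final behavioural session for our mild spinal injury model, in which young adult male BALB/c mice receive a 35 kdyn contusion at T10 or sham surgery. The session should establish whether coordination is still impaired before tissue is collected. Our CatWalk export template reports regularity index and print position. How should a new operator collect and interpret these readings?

Use the template as it stands. These two measures can miss a lasting deficit in A/J males, whose shams already score poorly on both. This model uses BALB/c males, whose shams step regularly and in which both measures detect mild contusion at eight weeks.

1. Accustom the mice to the walkway and record them before surgery. Familiar animals stop less often, and the recording gives you each mouse's starting point.

2. At week eight, test injured mice and shams in mixed order under coded identities, using the same camera and detection settings. This keeps session conditions and operator expectations out of the group difference.

3. Collect at least three uninterrupted crossings per mouse and save their speeds. Pauses and turns disturb the step sequence, and pace affects many gait readings.

4. Inspect the prints and correct their labels. A missed or misassigned paw can make a normal sequence look irregular.

5. Look over the sham values as routine quality control. Expect regularity of about 80–90%. If it is much lower, review detection settings and slow runs, since such scores are unusual for this strain.

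6. Average each measure within each mouse, then compare injured animals with the BALB/c shams. The mouse is the experimental unit, and shams account for the effects of age and surgery. Check whether differences hold with speed included in the model.

7. Read the results alongside the same week's Basso Mouse Scale scores. Open-field scoring captures features such as trunk stability that these two readings do not.

Report both group differences with confidence intervals. Treat reduced regularity or shifted print position as evidence of continuing impairment, and proceed to tissue collection as scheduled.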